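A quick reader, seeing no signal for the small protein tag SUMO on a blot, declares the target unmodified. But assemblies that withstand detergent can keep SUMO hidden, and it emerges once prolonged treatment separates the subunits. In general, whatever holds molecules together may also keep antibodies out.

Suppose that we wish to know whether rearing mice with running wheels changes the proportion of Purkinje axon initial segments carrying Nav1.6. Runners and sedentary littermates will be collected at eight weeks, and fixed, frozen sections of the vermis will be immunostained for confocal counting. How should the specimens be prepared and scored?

Fixation deliberately ties molecules together, and so risks covering the very site to be detected. The channel is now in SUMO's position, with paraformaldehyde crosslinks probably acting as the shield. Positive segments would be undercounted, and any difference in that error between groups would pass for an effect of exercise.

Tissue must stay intact, so the blot's remedy does not transfer. What is known is that an apparent Nav1.6 deficit in mutants can disappear with glyoxal and an improved antibody. A paraformaldehyde result therefore cannot establish even lower levels without restaining. Perfuse with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, postfix overnight, cryoprotect and cut at 20 µm. Identify segments by the Kv1.2-positive basket cell pinceau, since granule-layer ankyrin-G obscures them. Compare groups only once nearly all control segments stain.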